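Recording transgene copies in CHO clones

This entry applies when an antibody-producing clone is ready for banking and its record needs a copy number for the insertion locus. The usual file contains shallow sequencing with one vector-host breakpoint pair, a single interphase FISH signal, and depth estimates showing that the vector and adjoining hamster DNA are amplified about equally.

1. Leave the locus count provisional. Vector-only concatemers could escape all these measurements. This precaution comes from HPV lines, so test whether it applies.

2. Digest with an enzyme cutting the vector once, then blot with a vector probe. Head-to-tail concatemers give vector-length fragments, whereas vector-hamster repeats give junction fragments.

3. Record total copies × junction fragments' fraction of signal, because only that portion belongs to alternating repeats.

4. Verify by fiber-FISH with distinct vector and flank colors. Include fibers lacking flank signal, since these can reveal the overlooked concatemers.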